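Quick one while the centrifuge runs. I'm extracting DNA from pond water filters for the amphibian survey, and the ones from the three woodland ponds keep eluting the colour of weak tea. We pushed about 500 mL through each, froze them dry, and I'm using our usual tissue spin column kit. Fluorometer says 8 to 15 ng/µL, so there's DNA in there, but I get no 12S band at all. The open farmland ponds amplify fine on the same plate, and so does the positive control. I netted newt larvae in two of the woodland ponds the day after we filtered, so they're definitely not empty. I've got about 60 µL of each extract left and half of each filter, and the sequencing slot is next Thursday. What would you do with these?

This is almost certainly PCR inhibition by humic substances from leaf litter, which tissue kits remove poorly. I'd put about 40 µL of each extract through an inhibitor removal column, such as Zymo OneStep, and add BSA to the PCR at 0.4 µg/µL final. If you have no columns, order them today, but dilution and BSA may be enough.

Use the remaining 20 µL for a test plate today. Run each extract neat, at 1:5, 1:10 and 1:50, with and without BSA. Also spike a little positive control into a neat reaction from each pond, alongside the same spike in water and a no-template control.

- If the spike fails in the extract but works in water, inhibition is confirmed. Use the least diluted template that gives a good band, since dilution can lose rare species.
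- If the spike amplifies but the unspiked samples stay blank, scarce target is more likely. The fluorometer mostly sees microbial and plant DNA, and humics can skew its reading. Try 3 to 5 µL of cleaned extract in a 25 µL reaction for about 40 cycles.
- If the spike still fails after cleanup, use a second column or an inhibitor-tolerant mix, such as TaqMan Environmental Master Mix 2.0. A 1.8× magnetic bead cleanup is also worth trying if you have beads to hand.

Keep the half filters frozen as your fallback. If you have no bands by Monday, extract them with DNeasy PowerWater or PowerSoil Pro, both of which remove inhibitors, and elute in 50 to 60 µL. Try one pond where you netted larvae first, since you know what it should contain.

For the library, run at least six PCR replicates per pond if volume allows, and take an extraction blank through any cleanup. Ideally, give the farmland extracts the same treatment so that method isn't confounded with habitat. Repeat the spike before trusting any negative, because even a colourless extract can inhibit.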